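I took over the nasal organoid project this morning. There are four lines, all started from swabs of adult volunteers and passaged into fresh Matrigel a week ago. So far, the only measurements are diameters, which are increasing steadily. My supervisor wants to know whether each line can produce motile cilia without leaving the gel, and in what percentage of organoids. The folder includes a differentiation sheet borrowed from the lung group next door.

Organoids in Matrigel normally point their cilia inward, so visible beating happens at the edge of a lumen. Lung organoids keep that space throughout expansion, whereas most nasal ones are solid or open only a small cavity late. If I follow the borrowed sheet and switch directly, I could see barely any beating and wrongly blame the donors. My priority is to get these organoids hollow first.

I will let them reach about ten days after passage and call that day 0. Outer diameter cannot tell me whether they are ready, so I will note how many have lumens and how large those are.

Then I will swap the expansion medium for Advanced DMEM/F-12 supplemented solely with 1% HEPES stock, 1% GlutaMAX and 1% penicillin/streptomycin. Growth factors, DAPT and other inhibitors all stay out. The wells get the same medium again on day 2.

By day 4, the hollow share and the lumen sizes should both be up. That is when I will introduce PneumaCult-ALI, completed with its supplements, heparin and hydrocortisone, together with 10 µM DAPT. Feeds continue every two days.

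Between days 10 and 14, I will search the inner rims at about 400×. Mature cultures hold for around two weeks, so fixing day 14 for scoring puts me early in that period. Every organoid goes into the denominator, including solid ones. For confirmation, I will test for increased FOXJ1 and SNTN expression against samples saved during expansion.

If movement is scarce, I will inspect the lumens before considering more time in DAPT. For a stubbornly solid line, I can try several pretreatment lengths, though these would be exploratory.

The case for pretreatment rests on qualitative observation, and findings elsewhere are inconsistent. Each line will therefore have a directly switched well, scored identically.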